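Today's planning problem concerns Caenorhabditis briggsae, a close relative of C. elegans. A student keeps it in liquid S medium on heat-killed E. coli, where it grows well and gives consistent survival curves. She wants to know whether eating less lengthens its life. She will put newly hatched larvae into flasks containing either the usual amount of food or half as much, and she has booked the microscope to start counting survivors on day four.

Will she have adults to count? Her healthy cultures prove that the usual ration meets the larval minimum, but they cannot tell her by how much. In C. elegans, merely halving heat-killed food can send larvae into dauer, an arrested stage, while live food may bear roughly thirtyfold dilution. Heating probably destroys nutrients needed for growth. The evidence is thin, and her species may differ.

So she should grow every larva on the ration she trusts, wash the young adults, and only then divide them between full and half rations.

Suppose her question demands restriction from hatching. Then she needs a pilot at 200, 100, 75, 50 and 25 percent, using her actual food batch and worm density, with live-food cultures alongside. She counts adults daily for a week and tests thin, dark larvae in 1 percent SDS, which dauers survive. She accepts only rations on which nearly all mature, because following a few escapers would give her a biased cohort. Then she can book the microscope.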